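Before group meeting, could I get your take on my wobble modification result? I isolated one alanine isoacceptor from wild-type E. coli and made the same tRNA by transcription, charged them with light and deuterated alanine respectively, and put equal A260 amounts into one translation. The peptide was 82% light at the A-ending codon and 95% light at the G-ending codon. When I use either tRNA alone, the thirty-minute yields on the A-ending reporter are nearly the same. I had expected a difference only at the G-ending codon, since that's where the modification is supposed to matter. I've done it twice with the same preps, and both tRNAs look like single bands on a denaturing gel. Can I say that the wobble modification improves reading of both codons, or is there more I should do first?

Not yet. Equal A260 doesn't mean equal amounts of charged, active tRNA, so the native prep could have an advantage at every codon. It also carries modifications outside the anticodon, which probably improve ribosome and EF-Tu interactions, so it could beat a transcript at both codons without help from the wobble position. Similar yields alone don't contradict the competition, because a thirty-minute endpoint can hide rate differences.

Your strongest result is the comparison between codons. The light to heavy ratio rises from about 4.6 to 19, a roughly fourfold shift that unequal input alone shouldn't produce.

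I'd follow up in this order:

1. Measure charging of both tRNAs, refolding the transcript first, and mix by charged amount at 1:3, 1:1 and 3:1. If the A-codon bias disappears, it came from the input.

2. Swap the labels using fresh preps, with AlaRS and free alanine left out of the translation. Recharging with light alanine would falsely favour the native tRNA.

3. To isolate the wobble modification, compare native tRNA from wild type and a cmoB deletion strain, which retains the body modifications but has hydroxyuridine at the wobble position. This tests the side chain specifically.

For group meeting, you can say: "Native tRNA appears to outcompete the transcript at both codons, with about fourfold greater preference at the G-ending codon. That fits a wobble effect on top of a general native advantage, but comes from one pair of preps, with charging and label controls still to do."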